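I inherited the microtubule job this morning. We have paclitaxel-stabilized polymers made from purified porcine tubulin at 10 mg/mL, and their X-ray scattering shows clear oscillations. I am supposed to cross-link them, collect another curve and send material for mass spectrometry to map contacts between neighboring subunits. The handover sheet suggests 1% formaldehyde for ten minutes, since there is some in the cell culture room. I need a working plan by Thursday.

I will replace the formaldehyde with BS³ before doing anything else. Outside a cell, ten minutes at 1% can be enough to disorder the lattice and aggregate the tubulin, leaving me to map contacts in wreckage. With BS³ at 1-10 mM, I can expect the curve to hold for up to an hour.

I need amine-free buffer near pH 7.4, and I should confirm that my polymers tolerate it. The powder gets dissolved just before use. Taking the dimer as 100 kDa, my starting excess is 1 mM × 100 kDa / (10 mg/mL), or tenfold. I will stop aliquots at 15, 30 and 60 minutes with 50 mM Tris, pH 8, and run them beside untreated material on a denaturing gel. The earliest with enough linkage is my candidate.

Unassembled tubulin will react and scatter too. To account for it, I will pellet an untreated aliquot, cross-link its supernatant identically and subtract that signal at each matching time. The untreated polymers get an untreated supernatant background.

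Then I overlay the curves. Smeared oscillations or extra intensity below about 0.5 nm⁻¹ mean that I drop the condition, and a q⁻⁴ upturn would point to big, compact aggregates. Evidence for filaments is limited to one system, so my own control has the final say.

The treated supernatant also goes for mass spectrometry. I will set aside any links it shares with the polymer sample, then test the remainder against a Cα limit of about 30 Å. I must not treat good agreement as proof of intact tubes, because most links can fit even after damage.

If the BS³ cannot arrive in time, my fallback is 0.1% formaldehyde for 10-20 minutes, stopped with 500 mM Tris, pH 8, with no heating before the gel. I would expect severalfold fewer identified links than at 1%, and I would accept that to keep the lattice intact.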